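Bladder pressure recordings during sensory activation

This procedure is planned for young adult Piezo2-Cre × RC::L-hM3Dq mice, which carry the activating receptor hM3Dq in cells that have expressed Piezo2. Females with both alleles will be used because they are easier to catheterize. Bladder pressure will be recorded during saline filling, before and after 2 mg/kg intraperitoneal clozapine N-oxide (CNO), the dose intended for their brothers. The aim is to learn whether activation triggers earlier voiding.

Do not give these females the males' dose.

1. Check genotypes. In this cross, 1–3 mg/kg CNO kills double-positive females while sparing males, whichever organ you record.
2. Don't simply dilute it. Above about 0.01 mg/kg, females develop labored breathing.
3. Try injecting retrograde Cre-dependent hM3Dq virus into the bladder wall of Piezo2-Cre-only mice. Local injection avoids labored breathing in colon studies, but that doesn't establish bladder safety.
4. Run an approved pilot with a Cre-negative control and humane endpoints. Dose females singly, starting well below 0.01 mg/kg. Increase only while breathing stays normal, and adopt only a tolerated, effective dose.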